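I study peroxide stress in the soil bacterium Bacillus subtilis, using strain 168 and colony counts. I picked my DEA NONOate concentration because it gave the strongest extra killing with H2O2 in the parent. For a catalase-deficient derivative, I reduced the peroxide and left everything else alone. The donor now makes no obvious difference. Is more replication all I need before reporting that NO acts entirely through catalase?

Spend the next plates on lower donor doses. Replicating your present condition could just give you a precise measurement of two effects cancelling.

In E. coli K-12, a little NO stops respiration and thereby promotes Fenton damage. More NO inhibits catalase, but NO also protects against peroxide by an unproven mechanism. High doses therefore work best in wild type, yet can conceal the respiratory route in a catalase mutant. For that mutant, 0.06 mM donor sensitizes to 0.5 mM H2O2, whereas 0.6 mM does little. This knowledge comes from one background in buffered LB at unphysiologically high peroxide. Expect the same reversal in Bacillus only if NO has an opposing effect under your conditions, which you can check as follows.

First, find a peroxide dose that roughly halts growth of your mutant. If you have an oxygen probe, also find the smallest donor dose that stops its respiration. Use your actual medium and vessels, since pH and gas loss alter exposure. Give priority to donor doses from there to about fivefold higher, however unimpressive they were in the parent.

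Second, vary both agents together. A provisional layout borrowed from E. coli is 0, 0.06, 0.15 and 0.6 mM donor against 0, 0.25, 0.5 and 0.75 mM H2O2. Rescale it as needed, retain your old donor dose, and include strongly lethal peroxide to look for protection.

Third, convert counts to surviving fractions, S, and obtain I = log10[S(both) / (S(donor) × S(H2O2))]. Graph I against donor without forcing a steady trend. Negative values at low doses reveal sensitization that does not need catalase, while positive values reveal protection.

Finally, follow up any sensitization genetically. In catalase-deficient E. coli, removing flavin reductase nearly eliminates it, and removing both NADH dehydrogenases makes NO protective. You would need to choose suitable Bacillus counterparts.

If no combination sensitizes, you can report that you detected no remaining target.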